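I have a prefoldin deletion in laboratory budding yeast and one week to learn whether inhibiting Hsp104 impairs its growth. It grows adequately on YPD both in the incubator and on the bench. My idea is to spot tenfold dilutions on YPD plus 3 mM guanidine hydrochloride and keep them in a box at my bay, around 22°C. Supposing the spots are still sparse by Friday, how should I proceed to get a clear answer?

Most people would wait a few more days or repeat with more cells. Neither makes the result interpretable, because at 22°C this concentration inhibits colony growth of wild-type laboratory yeast on rich agar, sometimes preventing it outright. You could use up the week on sparse spots that have nothing to do with prefoldin.

Your strain tolerates the incubator, so start at 30°C on the first day. There, 3 mM leaves wild-type growth close to normal.

On Monday, pour matched YPD plates with and without guanidine, using an aqueous stock, and start cultures of the deletion and its wild-type parent. On Tuesday, equalize their densities, spot both dilution series on both media, and place all the plates together at 30°C. On Thursday or Friday, count how many dilution steps each strain loses relative to its own drug-free control.

The parent should lose little or nothing. Take a distinctly greater loss in the prefoldin mutant as this week's evidence of drug sensitivity, and as your reason to test it next with a dominant-negative HSP104 allele.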